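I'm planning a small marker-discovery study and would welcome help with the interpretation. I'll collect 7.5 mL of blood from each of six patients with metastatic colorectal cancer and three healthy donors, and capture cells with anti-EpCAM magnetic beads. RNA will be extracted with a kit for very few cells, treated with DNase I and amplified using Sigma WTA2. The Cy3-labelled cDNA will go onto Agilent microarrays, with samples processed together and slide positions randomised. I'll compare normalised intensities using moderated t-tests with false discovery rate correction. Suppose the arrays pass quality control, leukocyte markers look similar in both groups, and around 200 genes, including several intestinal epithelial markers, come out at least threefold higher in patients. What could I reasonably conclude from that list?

I first ask whether the list could just reflect different blood-cell carryover. Similar leukocyte markers argue against a large difference in leukocyte numbers, and blood cells would not readily produce several intestinal epithelial transcripts. Platelets or activated leukocytes could still contribute some entries, so I would flag genes such as PF4 and PPBP, but that would not explain away the epithelial signal.

Amplification from very few cells also causes dropouts and distorted ratios. That makes individual fold changes rough, especially where donors sit at background, but with samples processed together it is unlikely to invent a coherent intestinal pattern confined to patients.

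I would conclude that the patients' captured fractions contain intestinal-type epithelial RNA, most plausibly from circulating tumour cells, and that the 200 genes are a reasonable list of candidate markers. I would not claim that each is tumour-derived, or overexpressed relative to normal bowel, since the comparison is with healthy blood. I would check which patients drive each signal, prioritise genes that are low in blood cells and platelets, and validate them by qPCR in an independent group that includes benign bowel disease.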